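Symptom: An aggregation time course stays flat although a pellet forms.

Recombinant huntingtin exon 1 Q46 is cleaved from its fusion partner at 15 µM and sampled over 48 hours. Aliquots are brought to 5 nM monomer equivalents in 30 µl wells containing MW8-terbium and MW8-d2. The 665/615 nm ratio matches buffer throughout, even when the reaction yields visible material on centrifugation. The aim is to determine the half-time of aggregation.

Reassay at about 500 nM final. MW8/MW8 TR-FRET needs roughly 40 nM aggregated protein and spans about two log units, so even complete aggregation would probably be missed at 5 nM.

1. Resuspend each aliquot and dilute it fifteenfold in buffer containing albumin and Tween-20.
2. Combine 15 µl with 15 µl mix containing 5 ng MW8-terbium and 50 ng MW8-d2. This preserves 1 ng and 10 ng per 6 µl. Read after one hour at room temperature.
3. Verify the window, since the limit rests on one construct. Titrate endpoint material twofold from 2.5 µM to about 20 nM, and find the concentration giving the blank mean plus three standard deviations. Work high in the proportional region, suspecting a hook if dilution increases signal.
4. Check that uncleaved fusion and cleaved Q16 read low.

At 500 nM, half-complete aggregation should be measurable, but anything below about a tenth may look blank. For those early points, use washed electrochemiluminescence, which detects picomolar aggregate, and dilute until unaggregated controls no longer register.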